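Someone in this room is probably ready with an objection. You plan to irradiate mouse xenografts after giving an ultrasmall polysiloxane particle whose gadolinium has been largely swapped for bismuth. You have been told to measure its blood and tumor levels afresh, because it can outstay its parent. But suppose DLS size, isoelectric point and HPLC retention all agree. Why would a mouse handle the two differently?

The cause is unsettled, but the effect is real. In mice with subcutaneous tumors, the acid-treated, bismuth-exchanged particle circulates longer, loads the liver more and remains in tumor for a day. Its parent washes out in hours. Both still leave mainly through the kidneys.

One candidate is that processing removes the smallest particles. Glomerular filtration falls sharply around 6–8 nanometers, so a shift too slight for DLS could matter, and Taylor dispersion may pick it up. Other candidates are altered protein binding and slower breakdown in blood, which sizing in buffer could overlook.

Happily, a time course shows the change whichever is responsible. Inject equal mass doses of the two particles intravenously. At 1, 4 and 24 hours and 7 days, take blood, tumor and organs from three mice per particle, and measure their metals by ICP-MS against uninjected controls. Expect the derivative to linger. Then irradiate your parent group at its tumor peak, starting from 30 minutes, and your derivative group when its blood has cleared and its tumor is still loaded, starting from 24 hours.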